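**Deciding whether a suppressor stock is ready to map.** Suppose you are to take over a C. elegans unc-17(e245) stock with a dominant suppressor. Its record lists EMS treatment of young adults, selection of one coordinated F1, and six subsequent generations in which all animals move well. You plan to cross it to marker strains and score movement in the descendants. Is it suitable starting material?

The usual course is to keep a good mover and map it, which goes wrong when the animal is an untested F1 from an EMS-treated adult. Most fertile candidates of that kind transmit nothing, so new F1 selections should use L1 to L3 parents and be confirmed in the F2. This stock, however, has bred true for six generations. Its suppressor is plainly in the germline, and the age of the treated ancestor no longer matters. Keep the stock, freeze a portion, and set up the crosses.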